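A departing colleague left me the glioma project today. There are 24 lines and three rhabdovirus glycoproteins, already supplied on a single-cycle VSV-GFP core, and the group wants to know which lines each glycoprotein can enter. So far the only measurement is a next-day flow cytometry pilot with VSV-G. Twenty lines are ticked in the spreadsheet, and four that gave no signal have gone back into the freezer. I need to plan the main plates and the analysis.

Above all, I need to thaw those four and give all 24 lines every envelope. The pilot cannot tell me whether VSV-G failed to get in or the core failed afterwards. If even one test glycoprotein reproducibly turns a line green, the core runs there and the line stays. Its negatives with working stocks then point towards entry. Leaving it frozen could cost me one of our best hits.

Three related glycoproteins make a narrow panel, so I will add a broadly active control with a different receptor from VSV-G. Every line gets replicate wells of dose-matched, envelope-free particles to set its own cutoff. I will plate equal cell numbers and use BHK-21 as my fixed reference, once I have checked that every stock enters it.

Slow signal could look like none, so negatives get another reading at 72 hours. Saturated wells get repeated with tenfold less stock, and less again if necessary. Where just one envelope works, I will want a blocking antibody or receptor knockdown to confirm it. Where nothing works, I will write "unresolved". More unrelated failures would make me suspect a later block, but I would need a separate entry assay to place it.

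Should I divide by VSV-G? No, because a line with a fifth of the usual VSV-G entry would look five times better for everything else. I will convert positive fractions using m = −ln(1 − p), take T = (m − m_background)/v for stock volume v, and report log10(T_line/T_reference) stock by stock. VSV-G gets an ordinary column, and nondetections get upper bounds.

My write-up should admit that this scoring is untested and that the reasoning draws on sparse evidence from replicating VSV, with blocks inferred. Only the plates will tell me which envelopes succeed, and even strong entry will not show that the parent virus grows in these cells.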